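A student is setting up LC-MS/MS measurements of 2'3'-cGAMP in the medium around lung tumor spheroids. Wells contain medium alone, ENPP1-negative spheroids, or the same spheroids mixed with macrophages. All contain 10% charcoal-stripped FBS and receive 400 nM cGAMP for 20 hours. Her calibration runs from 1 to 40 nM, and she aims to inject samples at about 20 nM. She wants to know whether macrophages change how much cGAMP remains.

Question 1. Roughly how much cGAMP should remain in wells without macrophages?

Answer. Most of the 400 nM should remain. It is tempting to predict destruction by serum ENPP1, since charcoal mainly removes small molecules. Yet stripped FBS can lack that hydrolytic activity, and these spheroids do not replace it. The observation rests on one commercial product, so she should compare her medium-only wells at zero and 20 hours.

Question 2. How should she dilute the samples?

Answer. Starting samples and macrophage-free final samples need a total dilution of 400/20, or twentyfold, including extraction. Preparing them for trace detection could exceed her highest calibrator up to tenfold. Macrophages can express ENPP1, so she should run mixed-culture samples both twentyfold diluted and less diluted.

Question 3. How can she measure and explain the macrophage effect?

Answer. She should divide final by initial concentration to get each recovery, then compare 1 − (culture recovery / medium-only recovery) between the two spheroid types. Extra loss implicates ENPP1 if an inhibitor added 30 minutes before cGAMP prevents it. Washing the macrophages beforehand limits carryover of ordinary serum.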